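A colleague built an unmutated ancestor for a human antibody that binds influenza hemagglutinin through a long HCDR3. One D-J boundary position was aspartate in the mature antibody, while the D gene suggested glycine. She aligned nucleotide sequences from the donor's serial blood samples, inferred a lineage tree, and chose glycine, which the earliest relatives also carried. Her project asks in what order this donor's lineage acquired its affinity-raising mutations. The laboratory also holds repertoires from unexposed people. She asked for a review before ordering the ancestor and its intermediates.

The ancestor here is the starting point of one donor's mutational history. That makes the recombination event that founded this particular clone exactly the thing to estimate, and nucleotide alignment with phylogenetic inference is the right way to estimate it.

A reviewer would have reason to object if the construct were meant to represent the B cells that a vaccine must prime in other people. Recipients generate their own junctions, and their commonest residue at an ambiguous position may match neither the mature antibody nor the D gene. In that setting, one searches unexposed repertoires for the same D-J junction with the position left open and adopts the most frequent residue.

Her question makes no claim about other people's precursors. A residue could be the commonest in the population and never have occurred in this lineage, so substituting it could add a mutational step that never happened. She should keep glycine, report its support from the ancestral reconstruction as usual, and order the ancestor and intermediates as planned.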